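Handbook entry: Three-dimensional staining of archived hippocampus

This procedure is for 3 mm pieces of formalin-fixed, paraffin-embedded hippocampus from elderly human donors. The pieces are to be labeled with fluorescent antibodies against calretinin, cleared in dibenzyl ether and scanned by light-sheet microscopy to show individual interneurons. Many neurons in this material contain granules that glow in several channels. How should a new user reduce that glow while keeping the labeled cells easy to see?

Section protocols usually apply copper sulfate after antibodies, but in these blocks that suppresses specific staining.

1. After bleaching, incubate for three hours in 10 mM copper sulfate, 50 mM ammonium acetate, pH 5. Treating now removes most granule fluorescence and spares the signal.
2. Wash in PBS twice for an hour, then overnight, to remove free copper.
3. Label and clear. The benefit persists throughout.
4. Since other labs report mixed results, first compare early, late and no copper on spare pieces at identical settings. Adopt early treatment if, as expected, its contrast is best.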